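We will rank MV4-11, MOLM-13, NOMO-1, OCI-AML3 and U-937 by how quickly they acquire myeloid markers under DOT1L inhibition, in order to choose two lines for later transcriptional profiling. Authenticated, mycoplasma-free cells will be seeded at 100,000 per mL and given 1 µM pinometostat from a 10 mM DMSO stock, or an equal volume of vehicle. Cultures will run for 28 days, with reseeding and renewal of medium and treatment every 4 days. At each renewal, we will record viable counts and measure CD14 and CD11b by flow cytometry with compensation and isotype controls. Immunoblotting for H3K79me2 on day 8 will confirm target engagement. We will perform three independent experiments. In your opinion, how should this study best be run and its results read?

Pinometostat blocks new H3K79 methylation, and existing marks fade largely by dilution as cells divide. HOXA9 and MEIS1 expression then falls in dependent lines, so differentiation typically takes one to two weeks. Your 28-day course suits that pace.

DMSO can itself differentiate myeloid cells, but generally at around 1%. Your 1:10,000 dilution gives 0.01%, roughly a hundredfold less, and renewal does not make it accumulate. The vehicle cultures share that exposure, so the solvent should not affect the ranking.

Run the study as planned. Gate on live single cells and express CD11b and CD14 as changes from each line's same-day vehicle, since baselines differ. Rank by time to a predefined, sustained increase, treating each experiment as one replicate and differences under four days as ties. Read this alongside viable counts and the day 8 blot: H3K79me2 loss without marker gain indicates target engagement without detectable differentiation. Choose the two lines that respond earliest and most reproducibly while retaining enough viable cells, and harvest RNA before substantial death begins.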